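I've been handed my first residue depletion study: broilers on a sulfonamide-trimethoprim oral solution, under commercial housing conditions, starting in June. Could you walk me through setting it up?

Start with a protocol built on VICH GL48, under GLP, and confirm your market's residue limits. Secure ethical approval and validate the assay for both drugs, including frozen stability, before June. Trial the water system too. With a dosing pump, even uniform-looking stock may deliver the sulfonamide but little of the poorly soluble trimethoprim, understating its residues. If drinker assays show this, use weaker stock at a higher pump rate and retest.

Give the highest label dose for the longest duration, finishing near market weight. Sample six birds, balanced by sex, at each of four or five times, perhaps 1, 2, 3, 5 and 7 days after withdrawal, refined by a pilot. Include spares and separately housed controls. Collect muscle, liver, kidney and skin with fat, then calculate withdrawal from the upper tolerance limit (95/95 in the EU).

Summer heat increases drinking, so adjust the concentration daily and assay drinker samples for each drug. Flush the lines at withdrawal, and keep litter samples, because pecking contaminated litter can prolong sulfonamide residues.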